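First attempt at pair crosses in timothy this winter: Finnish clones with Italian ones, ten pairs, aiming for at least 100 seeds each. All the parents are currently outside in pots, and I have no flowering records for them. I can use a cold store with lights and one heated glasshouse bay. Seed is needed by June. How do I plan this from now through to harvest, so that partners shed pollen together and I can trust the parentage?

1. Divide each parent into three now and, once rooted, chill at 4 to 6 °C with eight hour days for about ten weeks, counting cold weeks outdoors. Italian plants need frost protection.
2. From mid-January, bring in one division per parent every ten days, so that flowering overlaps. Give 18 °C and 20 hours of light, since very long days can make up for incomplete chilling in Finnish clones. Expect pollen in roughly seven to ten weeks.
3. Hold early partners at 10 °C to slow them.
4. Before anthers show, enclose three to five heads per parent together in a pollen-proof bag. Shake it every morning.
5. Bag spare heads alone to measure selfing, which is usually low. Confirm parentage with SSR markers if it is critical.
6. Harvest each mother separately four to five weeks after flowering, by late May.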